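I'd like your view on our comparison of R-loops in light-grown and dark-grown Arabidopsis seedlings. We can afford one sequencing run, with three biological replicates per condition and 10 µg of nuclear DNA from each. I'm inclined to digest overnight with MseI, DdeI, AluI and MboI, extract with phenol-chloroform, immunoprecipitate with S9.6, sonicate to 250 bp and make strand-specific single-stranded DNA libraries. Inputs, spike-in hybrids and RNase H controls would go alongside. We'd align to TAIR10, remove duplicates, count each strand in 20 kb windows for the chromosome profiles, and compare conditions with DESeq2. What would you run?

With only one run, the risks that matter most are those you couldn't repair after sequencing, and your bench protocol looks sound on those. Four frequent cutters will fragment duplex DNA finely while largely sparing RNA:DNA hybrids, so I wouldn't expect the digest to erase your signal. Sonication could disrupt R-loops, but yours comes after capture, when you only need the DNA strand to survive. S9.6 also binds double-stranded RNA, though that shouldn't enter a DNA library, and the RNase H controls will show which signal depends on hybrids.

The biology could mislead you more subtly. Light-grown and dark-grown seedlings differ in plastid content and endoreduplication, so equal DNA masses need not represent identical material. However, whole-genome doubling leaves relative locus abundance essentially unchanged, and your inputs will reveal organellar carryover. A global shift in R-loops could disappear under default DESeq2 normalization, but the spike-ins are there to provide that scale. Duplicate removal would be worrying if reads began at shared restriction sites, and sonication largely removes that concern by varying the ends.

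That leaves the 20 kb windows. They suit chromosome profiles, but each spans roughly four or five Arabidopsis genes. If they also feed DESeq2, a change at one light-responsive gene could be diluted or cancelled by its neighbors. I'm fairly sure this would cost you local differences, although broad ones should remain visible.

I would run the bench work and sequencing exactly as you describe. Keep the 20 kb windows for the profiles, and give DESeq2 strand-specific counts over a common set of RNase H-sensitive nuclear peaks drawn from both conditions, with size factors taken from your spike-ins. This needs no extra material.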